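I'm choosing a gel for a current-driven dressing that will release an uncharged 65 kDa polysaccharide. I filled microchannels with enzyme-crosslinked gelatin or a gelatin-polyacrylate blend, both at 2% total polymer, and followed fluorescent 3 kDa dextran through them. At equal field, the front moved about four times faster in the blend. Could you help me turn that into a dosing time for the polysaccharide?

Measure a cargo-sized tracer before setting the time. Even at 2% polymer, large dextran may travel half as fast as small dextran in gelatin, yet half again as fast in the blend. Your fourfold advantage could therefore be nearer twelvefold.

Run 3, 10 and 70 kDa dextrans through both gels in your delivery medium. For each, subtract field-off from field-on front speed and divide by the field. Base dosing on the 70 kDa mobilities. Evidence for this reversal is limited and varies between labs, so let your own size series decide.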